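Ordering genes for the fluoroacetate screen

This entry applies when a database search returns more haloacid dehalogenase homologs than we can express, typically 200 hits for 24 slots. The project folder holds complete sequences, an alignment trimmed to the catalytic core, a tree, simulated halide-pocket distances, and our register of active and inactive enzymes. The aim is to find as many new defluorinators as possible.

The trimmed alignment omits the C-terminus, which helps decide whether these enzymes defluorinate.

1. Realign complete candidate and register sequences with a structure-aware tool, because matching active sites do not guarantee matching specificity.
2. Reject nothing on pocket distance or clade. Active and inactive enzymes overlap on both, so either filter can lose good candidates.
3. One-hot encode all varying columns and fit a 1,000-tree random forest to the register's labels, tuning by cross-validation. This lets any position contribute.
4. Validate on held-out clusters, with mutants beside their parents, to prevent leakage. Run a nearest-homolog baseline too. When both are poor, order a diverse set.
5. Give about twenty slots to varied sequences with high full-length probabilities, provisionally over 0.8. Spend the remainder on lower scores, because the ranking has little prospective support.
6. Wash expressing cells twice in HEPES, since phosphate disturbs zirconium–xylenol orange fluoride detection. Incubate with 1 mM fluoroacetate for 24 hours at 37 °C. Run chloroacetate in parallel to recognize inactive protein.
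7. Verify hits by ion chromatography with purified enzyme before retraining, so that errors stay out of the register.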